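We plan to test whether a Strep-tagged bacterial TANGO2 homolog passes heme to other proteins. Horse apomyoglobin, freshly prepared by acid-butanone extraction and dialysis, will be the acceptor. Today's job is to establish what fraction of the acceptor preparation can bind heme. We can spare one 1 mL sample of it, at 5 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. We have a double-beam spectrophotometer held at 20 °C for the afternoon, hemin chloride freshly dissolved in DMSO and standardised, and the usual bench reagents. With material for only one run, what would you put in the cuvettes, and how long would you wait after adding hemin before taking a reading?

One millilitre at 5 µM contains 5 nanomoles of protein. Apomyoglobin binds one heme so tightly that each small addition should be taken up almost completely until the working sites run out. A stepwise titration can therefore count those sites in one sample, without assuming an extinction coefficient for the product.

Hemin also absorbs light when unbound, so the Soret signal keeps rising after saturation. Adding it equally to a buffer reference largely cancels that contribution. Before saturation the reference holds more free hemin than the sample, which changes the slope but should leave the breakpoint in place.

Hemin also dimerises and sticks to surfaces in salty buffer. However, it arrives from DMSO largely as monomer, and empty myoglobin should capture it quickly. Detergent or imidazole might keep it soluble, but would disturb the protein or ligate the iron, so neither is worth adding.

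DMSO can unfold proteins, though hardly at two percent. Dialysis should have removed the butanone and acid, and any lasting damage is part of what you are measuring. Tris shifts pH with temperature, but yours is fixed, and at pH 7.9 the product remains mostly water-ligated metmyoglobin.

What about waiting? Heme initially enters in two orientations that take hours or longer to equilibrate. Both occupy the pocket and absorb similarly, so counting sites need not wait for that. Binding itself should take seconds, slowing somewhat near saturation.

Put the whole protein sample in one cuvette and 1 mL of matching buffer in the other. Add 1 µL portions of 0.5 mM hemin to both, mix, and read at 409 nm after five minutes, continuing to about 10 µM. Near the bend, confirm that the reading holds for another two minutes before proceeding. Divide the nanomoles of hemin at the intersection of the two straight segments by five to get your fraction. I am fairly confident this will resolve it within about ten percent.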